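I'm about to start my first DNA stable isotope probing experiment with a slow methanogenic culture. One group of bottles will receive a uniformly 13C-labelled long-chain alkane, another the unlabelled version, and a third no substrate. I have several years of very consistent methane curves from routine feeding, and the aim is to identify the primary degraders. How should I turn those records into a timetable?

Define the harvest by how much alkane has been converted, and take each group only when it gets there. Track methane, deduct the no-substrate value, and divide by the theoretical yield of your dose (for hexadecane, 12.25 moles per mole).

However consistent, your records predict only the unlabelled group. On nearly pure 13C alkane, the same culture may be one or two months late, although ordinary isotope effects are slight. One date for everything could leave you short of labelled DNA and comparing different growth stages.

Use the records to find T, the usual time to your target, and budget 2T. Should monitoring prove impossible, take individual controls at 0.9T, T and 1.15T, and individual labelled bottles at 1.05T, 1.4T and 1.7T. Measure their methane before extraction and couple those that have progressed equally. Then test for heavy-fraction enrichment within each couple, remembering that cross-feeding blurs finished cultures.

The lag is thinly documented and does not occur with every substrate, so revise these rough multipliers once you have a labelled curve.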